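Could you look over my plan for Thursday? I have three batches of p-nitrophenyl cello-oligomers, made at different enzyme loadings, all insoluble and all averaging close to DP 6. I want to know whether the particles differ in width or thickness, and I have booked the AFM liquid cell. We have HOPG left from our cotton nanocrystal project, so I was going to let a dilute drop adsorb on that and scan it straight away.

Please switch all three batches to mica. HOPG is fine for your cotton nanocrystals, but expect this material to look soft and circular on it, with streaks and poor tracking. The height would still look about right, and you might blame your synthesis for the shapes. On mica you should see rigid sheets roughly 4 nm thick.

Start on Wednesday, because the established preparation includes drying, and your dilute, wet route has not been tested against it. Bring each batch to 4 mg/mL in water, spread 60 µL across 1 cm² of freshly cleaved mica, and leave it for 16 hours at room temperature. On Thursday, rinse with deionised water and blow off droplets gently with carbon dioxide. Paint a nail polish rim, let it harden, and add 220 µL of 50 mM sodium acetate, pH 5.0.

Use light tapping with a probe of about 0.25 N/m and 5 nm radius. Take several profiles per isolated sheet. If crowding forces you to dilute, dilute every batch equally. State the support and drying alongside your dimensions, since either may influence them.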